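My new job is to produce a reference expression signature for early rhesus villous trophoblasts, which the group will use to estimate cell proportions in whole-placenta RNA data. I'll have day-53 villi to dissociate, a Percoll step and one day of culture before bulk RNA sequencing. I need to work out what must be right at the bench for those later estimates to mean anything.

Any mixture in my reference will carry into every estimate. A quick digest sounds cleanest, yet with these villi the first three mild trypsin rounds give cultures where only two-fifths or so show cytokeratin 7 without vimentin. About half show both, and I couldn't assign those a cell type. Rounds four through eight give better than nine-tenths cytokeratin-only cells, and vimentin-only stroma sits near 1% regardless. Cytokeratin alone would pass either pool. So I'll digest eight times and sequence cultures from the final five harvests, once double staining confirms them.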